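Does a brighter cell have a busier gene? Yeast exposed to mating pheromone can accumulate extra fluorescent reporter protein whichever promoter controls it. The mechanism is unknown, but the consequence is clear: an unregulated gene can look induced. A treatment can amplify a signal without increasing the thing it stands for.

Now consider a question from pharmacology.

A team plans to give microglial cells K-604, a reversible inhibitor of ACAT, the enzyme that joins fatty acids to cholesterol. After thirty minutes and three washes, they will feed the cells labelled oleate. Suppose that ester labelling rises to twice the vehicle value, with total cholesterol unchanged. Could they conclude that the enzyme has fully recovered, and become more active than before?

Again, output is standing in for its source, and anything else that boosts output will be mistaken for a change in that source. Read enzyme for promoter and ester for fluorescence. This time the boost has an explanation: cholesterol quickly collects around blocked ACAT, too locally to register in whole-cell totals. Washout releases a burst that proves neither full recovery nor a better enzyme.

The team should dissolve the cells in the detergent CHAPS and dilute the lysate elevenfold into mixed micelles, tiny lipid assemblies supplying excess cholesterol (1.8 mM). Remaining K-604 inhibition is still measurable afterwards. Ten minutes with labelled oleoyl-CoA at 37°C, compared with vehicle lysates, then measures how much activity has returned.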